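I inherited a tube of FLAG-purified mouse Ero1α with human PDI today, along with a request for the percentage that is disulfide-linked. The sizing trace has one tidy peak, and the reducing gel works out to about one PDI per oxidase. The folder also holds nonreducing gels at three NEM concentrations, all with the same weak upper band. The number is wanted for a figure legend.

I'm tempted to trust that agreement, but it only tells me NEM has finished with the thiols it can reach. If PDI's resolving cysteine is buried, it stays live and can cut the link once SDS loosens the fold. I could be losing most of the adduct in every lane, which would fit the 1:1 ratio.

So what I really need is PDI C400A, purified with the oxidase beside wild type. Both get 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C. I'll match loading, divide nonreduced oxidase monomer by reduced, and subtract from one. A big jump points to Cys400, provided the adduct runs at the wild-type position. I'll test the other active site separately. If oxidase folding suffers, I'll co-express an isomerase that doesn't co-purify.

My legend will say "at least" for wild type and list the ratio and mutant result. I can't substitute the mutant number, because I might have frozen a fleeting bond. Burial is only an inference, so I'll word that cautiously.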